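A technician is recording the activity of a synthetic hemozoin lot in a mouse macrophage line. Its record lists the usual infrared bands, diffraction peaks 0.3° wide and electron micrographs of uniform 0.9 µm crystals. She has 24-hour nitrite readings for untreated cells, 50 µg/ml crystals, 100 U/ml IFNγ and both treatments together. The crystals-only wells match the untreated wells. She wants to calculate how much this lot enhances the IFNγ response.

Nitrite accumulates as released nitric oxide oxidizes. With equal cell numbers, volumes and incubation times, blank-corrected nitrite is N = kP, where P is nitric oxide production and k is shared across wells. If crystals multiply production by F, then N(both) = kFP, giving F = N(both)/N(IFNγ).

This ratio overstates the activity of parasite-sized crystals when a lot consists of aggregated nanocrystals, which are more potent per microgram. Her crystals are uniformly 0.9 µm with sharp peaks, so that concern does not apply. She should report the ordinary ratio, with its replicate uncertainty, as this lot's enhancement.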